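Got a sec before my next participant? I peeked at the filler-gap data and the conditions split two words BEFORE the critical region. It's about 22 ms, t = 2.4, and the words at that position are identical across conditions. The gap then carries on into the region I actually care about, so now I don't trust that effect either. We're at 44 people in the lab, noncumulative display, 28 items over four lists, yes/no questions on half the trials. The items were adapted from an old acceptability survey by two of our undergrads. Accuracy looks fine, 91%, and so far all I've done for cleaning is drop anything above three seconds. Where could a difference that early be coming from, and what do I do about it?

My bet is that the conditions differ earlier in the sentence and you're seeing spillover, since acceptability items are rarely matched word by word. Check in this order:

1. Line up each item's versions and compare everything before the split. Look for differences in length, frequency or position, including the filler itself ("who" versus "whether"), since holding a filler can slow reading. Accidental mismatches need rewriting and a rerun.

2. Trace a few raw trials per condition. An extra word can shift region labels, which only needs recoding. Check the condition rotation and participant counts across lists too.

3. Plot the difference by item and participant, since your cutoff leaves influential slow responses. Drop times under 100 ms and refit on log times with participant and item random slopes. If it vanishes, noise is plausible, especially with several regions inspected.

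If nothing turns up, see whether the faster condition has longer sentences overall. Readers may speed up on early words when the mask shows more to come. That's uncertain when lengths are mixed within a list, but if the split tracks the length difference across items, match total length in a follow-up.

You're right to doubt the critical effect for now. Test whether the difference grows there with a condition by region interaction, and add preceding reading times as a sensitivity check. Neither removes a built-in confound, which needs a follow-up with matched items or, for spillover, three or four more identical words before the target.

Run your next participant unchanged, check the items before booking more, and don't let this peek decide your sample size.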